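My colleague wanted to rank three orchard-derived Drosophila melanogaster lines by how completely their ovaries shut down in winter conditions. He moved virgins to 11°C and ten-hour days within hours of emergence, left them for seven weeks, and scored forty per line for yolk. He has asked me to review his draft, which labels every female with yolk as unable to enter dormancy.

Using one long exposure assumes that arrest keeps deepening, but it weakens even in continued cold. Typically, about half of females carry yolk at one to two weeks, the fewest near three, and about half again by six to nine. His positives may therefore have arrested and restarted.

He should repeat with dissections at weeks 0, 1, 2, 3, 4, 6 and 9, scoring four vials of ten per line each time for stage 8 or beyond. Because timing may vary, he should rank the lines by their own minima and report late resumption separately.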